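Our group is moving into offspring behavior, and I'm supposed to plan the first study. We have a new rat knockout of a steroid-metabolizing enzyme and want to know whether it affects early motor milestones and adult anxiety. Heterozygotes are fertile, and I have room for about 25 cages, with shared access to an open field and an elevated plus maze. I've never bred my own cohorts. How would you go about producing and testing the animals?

I'd use heterozygous intercrosses and compare knockouts with wild-type littermates. That matches the prenatal environment and mothering, both of which a steroid enzyme could alter. Aim for about 12 to 15 animals per genotype per sex, enough for fairly large effects. Only one pup in eight is a knockout of a given sex, so plan on 12 to 14 litters.

Check whether the enzyme acts in the uterus or placenta or affects maternal steroid levels. If so, wild-type littermates might be affected too, hiding a phenotype. Whether that would reach behavior is uncertain, so check by adding two wild-type pairs per wave from the same colony, matched for age and parity. Keep their pups as a separate group and compare them with the intercross wild types, counting each litter as one replicate. This will catch only large shifts.

Breed in three or four waves to fit your space, with about five dams at a time, each housed alone shortly before delivery. Call the day of birth P0, tattoo paws and genotype in the first few days, and standardize litters to eight to ten. Wean at P21 into same-sex, mixed-genotype pairs or trios as cage size allows, keeping one or two per sex and genotype from each litter. Use your first litter to practice and check that knockouts survive.

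Test surface righting at about P3 to P10, negative geotaxis at P7 to P14, wire hanging from P10 and eye opening from P12. Weigh pups each time, since slow growth can mimic motor delay, and keep them warm and separations brief.

At 10 to 12 weeks, after several days of handling, run five minutes on the plus maze, then ten in the open field two or three days later. Use the maze only once, because experience changes the response. Keep lighting dim and time of day fixed, clean between animals, and score video blind. Record distance and closed-arm entries so that poor movement isn't mistaken for anxiety, and check estrous stage afterward. Book the shared equipment as soon as litters arrive.

Choose one primary outcome per age beforehand, and analyze genotype and sex, plus cross if you ran both, with litter as a random effect. If the two wild-type groups differ, report both baselines and follow up with reciprocal het by wild-type crosses to test for a maternal effect, then cross-fostering to separate gestation from rearing.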